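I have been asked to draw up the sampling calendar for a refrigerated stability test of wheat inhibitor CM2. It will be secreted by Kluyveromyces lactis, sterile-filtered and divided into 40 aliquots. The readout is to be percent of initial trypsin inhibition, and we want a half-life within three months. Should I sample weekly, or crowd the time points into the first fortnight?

Either calendar presumes a starting signal, and my only reason to expect one is the family's reputation. A protein taken out of its natural setting and built by another organism may never show the advertised function. If that applies to our CM2, I will be fitting a decay curve to noise, or mistaking inactivity for very rapid decay.

I don't know about CM2 in this yeast. But Pichia-made CM1, CM3 and 0.19 can leave both trypsin and amylase uninhibited, possibly through misfolding. Human-cell CM3 can also lack both activities, and its best-supported target is α-glucosidase.

The calendar can wait, then. I will titrate fresh CM2 against all three enzymes, alongside known inhibitors and a mock purification in matched buffer. Only when I have a dose-dependent response attributable to CM2 will I fix the assay, record the starting IC50 and assign sampling dates.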